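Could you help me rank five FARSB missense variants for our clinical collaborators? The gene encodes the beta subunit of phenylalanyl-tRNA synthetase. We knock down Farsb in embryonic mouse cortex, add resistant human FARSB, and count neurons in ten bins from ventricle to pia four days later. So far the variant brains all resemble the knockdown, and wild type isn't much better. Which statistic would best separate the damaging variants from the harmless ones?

No statistic can rank them until wild type rescues. FARSB works in a complex with FARSA, and endogenous partner, although untargeted, may be insufficient for your added protein. Before blaming off-target effects, co-express FARSA and resistant FARSB in the same neurons. This explanation is unproven for your enzyme, so compare the pair with each subunit alone, knockdown, and non-targeting control.

If the pair restores positioning, retest the variants with FARSA at comparable protein levels, using the lowest fully rescuing wild-type dose. Assay solubility and activity too, because extra partner can make an unstable variant look harmless.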